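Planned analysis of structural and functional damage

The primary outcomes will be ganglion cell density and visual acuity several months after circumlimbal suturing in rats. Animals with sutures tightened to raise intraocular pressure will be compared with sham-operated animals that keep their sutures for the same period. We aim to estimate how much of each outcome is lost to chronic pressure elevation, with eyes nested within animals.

Sham eyes will qualify for analysis on weekly awake pressures collected through the endpoint. A normal surgical reading is insufficient, because in Long Evans rats roughly half of snugly sutured eyes go on to sustained hypertension within three to five weeks. Their cell and acuity losses shrink both contrasts.

All shams will be tied with visible gaps, which lowers the frequency of hypertension but leaves some eyes affected. Before outcomes are unmasked, we will exclude every sham eye in which more than 20% of readings reach 20 mmHg or higher.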